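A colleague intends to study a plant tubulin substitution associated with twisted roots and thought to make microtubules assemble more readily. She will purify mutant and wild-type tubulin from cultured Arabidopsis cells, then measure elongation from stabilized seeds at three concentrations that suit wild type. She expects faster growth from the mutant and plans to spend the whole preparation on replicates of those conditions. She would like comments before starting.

Spend the first aliquots on a dilution series of pure mutant, running from the planned concentrations to well beneath them, with wild type as a positive control. Tubulin that favors assembly can be active and yet give no usable growth from seeds in the wild-type range. The yeast mutant β-T238A, for instance, over-nucleates there and becomes measurable at around one third the concentration. As written, the plan could consume the preparation without yielding a rate.

Let the series determine the main experiment. If both proteins elongate at the same concentrations, the original comparison stands. That is a real possibility, as favoring assembly does not always cause trouble. If the mutant has a separate window, measure several concentrations across it, fit growth rate against concentration for each protein, and compare the slopes.

Only if no concentration works should she turn to a 1:1 blend with wild type. This gives measurable growth with yeast α-V410A, but applying it to a plant mutant is an extrapolation, and it has not been shown to be better than trying different seeds.

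For the blend, she should first find the lowest concentration at which her own wild type grows, since yeast values need not apply. She should then choose about three totals at or above that threshold but below twice it, so that the wild-type half cannot sustain growth. Each total needs three chambers: the blend, pure wild type at the full total, and wild type at half the total. The blend is working if its seeds elongate while those in the half-strength chamber do not. The full-strength chamber supplies the rate comparison.

She should hold off on replicates until the series is done, then measure the mutant pure if possible, and otherwise present any rates as belonging to the blend.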